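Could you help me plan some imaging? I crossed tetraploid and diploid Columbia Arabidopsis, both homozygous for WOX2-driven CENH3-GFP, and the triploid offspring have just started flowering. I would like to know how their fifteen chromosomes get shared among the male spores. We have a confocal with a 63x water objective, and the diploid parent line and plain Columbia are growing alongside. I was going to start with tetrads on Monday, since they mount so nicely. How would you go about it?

Most people would start with tetrads or thin-walled young spores, but the green dot you would see there is not a centromere. From the meiocyte to the mid-uninucleate stage, these cells typically hold one autofluorescent spot, even in plain Columbia. Your reporter only becomes visible at the late uninucleate stage, so a young spore with eight chromosomes could be recorded as having one. Build the experiment around late uninucleate microspores.

1. Confirm that your plants retain endogenous CENH3, since the C-terminal GFP fusion cannot do its job.

2. Spend Monday on staging, which matters more than anything else. Dissect buds in order of age from the diploid reporter line and plain Columbia, and image both with the same laser power and gain. Identify where the Columbia spot has disappeared and the reporter nuclei show sharp dots. Reports from other labs are mixed, so make sure this window exists in your hands.

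3. Find triploid spores at that stage by their appearance. They should be enlarged and vacuolate, with a single decondensed nucleus. Leave out any with doublets, which mark the first pollen mitosis. Beyond that division, the vegetative signal spreads out and the generative and sperm nuclei are too compact to count well.

4. Take z-stacks from above each nucleus to below it. Aim for three replicates of 100 or more spores from both triploids and diploids. Flag unusually big or bright dots as probable merged centromeres.

5. Plot the diploid counts first. Expect five dots in most spores, four in a tenth or so, three rarely, and essentially never six. If sixes turn up, revisit your staging.

6. Set the entire triploid distribution beside it. It should peak at seven to eight, with counting errors pulling some values downward.

7. Before attributing low counts to chromosomes lost during meiosis, examine meiosis II spreads and look for micronuclei in tetrads.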